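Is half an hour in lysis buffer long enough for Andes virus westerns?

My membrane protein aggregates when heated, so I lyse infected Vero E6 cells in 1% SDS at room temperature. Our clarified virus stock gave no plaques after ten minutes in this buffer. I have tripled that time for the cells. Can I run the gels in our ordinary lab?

Calling those lysates inactive could put live virus on an open bench. Unheated 1% SDS works well on free hantavirus, yet infected cells can remain infectious after 30 minutes. Start instead with 0.5% NP-40 for 30 minutes, which is gentler but more promising, on limited evidence. Treat your heaviest cell load, remove the detergent, culture on fresh cells for at least 7–9 days, and test the supernatant by immunostained plaque assay. Move nothing until every replicate is negative, saline-treated and virus-spiked controls grow, and your biosafety officer agrees.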